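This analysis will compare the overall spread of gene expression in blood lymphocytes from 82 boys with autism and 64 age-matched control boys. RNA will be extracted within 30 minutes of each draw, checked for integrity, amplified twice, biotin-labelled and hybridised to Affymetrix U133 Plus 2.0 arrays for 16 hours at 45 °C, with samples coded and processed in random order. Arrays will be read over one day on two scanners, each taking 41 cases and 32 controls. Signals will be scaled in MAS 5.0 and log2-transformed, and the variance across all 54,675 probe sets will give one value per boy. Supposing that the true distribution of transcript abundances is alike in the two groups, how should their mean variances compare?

Each boy's value measures how widely his log2 signals are spread across the array. MAS 5.0 scaling multiplies all signals on an array by one factor, which becomes an additive constant after the log transformation and leaves that variance unchanged. The value will therefore reflect his distribution of transcript abundances together with technical influences such as amplification, background and scanner response.

Since scaling does not equalise spread, one scanner could give consistently larger variances than the other. To create a group difference, however, it would have to read a larger share of one group. Here each scanner takes exactly half the cases and half the controls, so any offset enters both means equally and cancels in their difference. A scanner that stretched the signal range would likewise stretch it for both groups. At most, this adds some scatter among boys, which including scanner as a term in the comparison will absorb. Coding and random processing order similarly keep amplification and labelling differences from tracking diagnosis.

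We will compare the 82 case values with the 64 control values and report the difference in means with its 95% confidence interval. The unequal group sizes affect the precision of each mean, but not its expected value. If the true abundance distributions are alike, the two groups should have essentially the same mean variance, differing only by sampling error.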